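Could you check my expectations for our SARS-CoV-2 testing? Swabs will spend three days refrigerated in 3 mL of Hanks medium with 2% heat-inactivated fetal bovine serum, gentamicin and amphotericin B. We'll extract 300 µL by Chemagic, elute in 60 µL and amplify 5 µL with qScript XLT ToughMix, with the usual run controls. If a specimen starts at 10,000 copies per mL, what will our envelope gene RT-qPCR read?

Consider what a viral genome experiences after leaving the swab. It is mostly wrapped in nucleocapsid protein inside an envelope, sitting in cold, buffered salts. Serum can contain RNases even after heat inactivation, but they have poor access to that RNA, and the added protein helps stabilise the particles. Gentamicin and amphotericin B restrain microbial growth without attacking it. Over three refrigerated days, some exposed RNA may be lost, but even a virion that loses infectivity usually retains the short target you amplify. A twofold loss would cost only one cycle, and threatening detection would take a loss of well over tenfold, which is unlikely here.

At extraction, the genome is released into a lysis buffer that also denatures RNases. It binds the magnetic beads while serum proteins, salts and antibiotics are washed away. It therefore meets the reverse transcriptase in clean eluate, in an inhibitor-tolerant mix, so meaningful inhibition by the medium is also unlikely.

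Taking your 10,000 copies per mL as the concentration in the medium, 300 µL supplies 3,000 copies. Elution in 60 µL gives 50 per µL, so each reaction receives 250 copies at full recovery, or roughly 125–200 with ordinary losses. You should get a clear positive at a Ct of roughly 30–32, depending on your assay and threshold, and within about a cycle of the same specimen extracted fresh.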